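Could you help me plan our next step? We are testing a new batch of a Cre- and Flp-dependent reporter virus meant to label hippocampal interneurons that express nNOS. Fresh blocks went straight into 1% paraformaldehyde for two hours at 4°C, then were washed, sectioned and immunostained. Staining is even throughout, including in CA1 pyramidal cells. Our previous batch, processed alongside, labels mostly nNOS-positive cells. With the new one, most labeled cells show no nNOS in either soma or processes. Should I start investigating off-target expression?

Yes, the virus is the right thing to investigate. Poor overlap can be misleading when tissue has been through 4% paraformaldehyde, which can conceal nNOS from the antibody. Your blocks received only a short exposure to 1%, and the stained pyramidal cells show that even easily hidden nNOS is detectable. The previous batch also gives you a working comparison. Leave the histology as it is and run the ordinary specificity checks.

1. Quantify the mismatch with the batch identities concealed. For every mouse, take double-positive somata as a percentage of all reporter-positive somata. Use thin confocal planes so that neighboring pyramidal dendrites do not create false matches, and list cells stained only in their processes separately.

2. Confirm the genotypes and review the injection records. Check that both groups had the same coordinates, volume and expression time.

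3. Verify the identity and titer of the new preparation. The same volume of a more concentrated stock delivers a larger dose and can raise background expression.

4. Inject the new batch into mice lacking Cre, mice lacking Flp and, if available, mice lacking both. Match the dose, survival time and imaging settings to your experiment.

5. Examine those controls for reporter. Labeled cells mean that expression does not require both recombinases as intended. If the controls are blank, look into whether the driver lines are active in unintended cells that the new batch reaches more efficiently.

6. Try a dilution series if the dose seems responsible. Choose a dose that labels enough target cells while leaving the controls essentially blank, and replace the preparation if none does.

7. Repeat the overlap count at the chosen dose before starting functional work. Report each animal's percentage together with the batch, dose and fixation conditions.

Until those checks are complete, treat the new batch as insufficiently specific.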